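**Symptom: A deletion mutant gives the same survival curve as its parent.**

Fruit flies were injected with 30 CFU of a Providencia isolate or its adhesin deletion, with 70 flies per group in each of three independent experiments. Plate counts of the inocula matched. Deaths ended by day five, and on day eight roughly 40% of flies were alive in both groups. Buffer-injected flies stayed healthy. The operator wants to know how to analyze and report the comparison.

**Diagnosis.** The standard approach is to compare the strains at one dose by log-rank test, and its weakness is that a dose killing every animal can conceal mild attenuation. With a very lethal bacterium, even a few dozen cells may let an impaired mutant overwhelm the host. In that case, one dilutes in threefold steps until a few animals survive wild type, and compares again.

Here, about 40% already survive the parent, well after deaths have stopped. The assay is not saturated, and a weaker strain had ample room to leave more flies alive. Lowering the dose is unlikely to help, so the standard analysis is appropriate.

**Action.**

1. Record the matching plate counts and the healthy buffer controls. These argue against unequal dosing and injection injury as explanations for the curves.
2. Keep the survivors in the analysis. At a Poisson mean of 30 cells, the chance of receiving none is exp(−30), which is negligible. Enter flies alive on day eight as censored at that time.
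3. Plot Kaplan–Meier curves for each experiment, pairing the mutant with the parent injected in the same session.
4. Apply the log-rank test to each pair, and check that the experiments agree. If you combine them, stratify by experiment.
5. Report time to death and final survival, along with the dose and group sizes. Include a confidence interval for the survival difference or hazard ratio, so readers can see how large an effect remains compatible with the data.

**Reporting.** If the tests bear out the overlap, state that the deletion caused no detectable attenuation at a dose where the parent killed about 60% of flies. This is an informative negative result, and it needs no further titration. As with any finite sample, a very small effect remains possible. Injection also bypasses the gut, so the result does not settle whether the adhesin matters in oral infection.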